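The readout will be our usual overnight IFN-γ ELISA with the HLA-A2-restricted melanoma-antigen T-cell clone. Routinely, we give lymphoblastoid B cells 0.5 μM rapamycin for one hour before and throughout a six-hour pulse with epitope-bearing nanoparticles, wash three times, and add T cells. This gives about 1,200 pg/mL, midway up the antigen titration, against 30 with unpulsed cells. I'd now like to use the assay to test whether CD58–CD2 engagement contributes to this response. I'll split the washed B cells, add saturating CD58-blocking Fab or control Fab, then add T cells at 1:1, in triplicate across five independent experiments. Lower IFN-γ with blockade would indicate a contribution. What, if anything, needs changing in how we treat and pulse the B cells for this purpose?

If CD58–CD2 engagement contributes, blocking Fab should lower IFN-γ relative to control Fab. The issue is whether the B-cell preparation could produce that difference without a contribution, or conceal a real one.

Rapamycin can alter autophagy, antigen processing and surface phenotype. However, the cells are split after treatment, pulsing and washing, so both arms begin with the same peptide–HLA display and CD58 level. The Fab arrives after the pulse and cannot affect how much antigen was taken up during it.

Carryover is the next possibility, since rapamycin retained in cells can survive washing and reach the T cells. Any carryover would be equal in both arms, so it could not by itself create a difference. It could hide one by suppressing the response to near background, but the routine 1,200 pg/mL against 30 already includes any such suppression. A fortyfold window remains. Rapamycin might influence the size of the CD58 contribution, but the question concerns this established response, of which the treatment is a part.

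Excess antigen could also conceal a contribution, because strong receptor stimulation can make adhesion and costimulation dispensable. Here the response lies midway up the titration, where a change in T-cell sensitivity should change cytokine output.

Finally, the blocking reagent might lower IFN-γ by cross-linking CD58 or provoking Fc-dependent effects on the B cells. A monovalent Fab without an Fc region removes those routes, and the control Fab accounts for added protein. Saturation addresses incomplete blockade, while five independent experiments allow paired comparisons across preparations.

A reproducible decrease would therefore support a CD58–CD2 contribution under these assay conditions. Nothing needs changing in the B-cell treatment or pulse, and the experiment should proceed as planned.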